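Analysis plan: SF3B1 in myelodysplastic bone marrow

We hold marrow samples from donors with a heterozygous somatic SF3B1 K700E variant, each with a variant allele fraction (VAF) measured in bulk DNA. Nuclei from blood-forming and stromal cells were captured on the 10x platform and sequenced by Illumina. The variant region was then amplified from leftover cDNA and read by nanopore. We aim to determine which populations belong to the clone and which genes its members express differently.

The central decision is to keep two call sets with separate jobs. Accepting every well-supported molecule with a valid barcode can produce far too many mutants, possibly through PCR chimeras or barcode and UMI errors. Finding the same molecule in Illumina data gives separate evidence that it existed.

1. We will extract all barcode and UMI pairs assigned to SF3B1 in retained nuclei from the Illumina alignments.

2. Nanopore reads spanning the variant will enter the permissive set if their barcode matches. They will also enter the strict set if their barcode and UMI match an extracted pair.

3. Separately for each set, we will form UMI consensuses weighted by base quality and combine them per nucleus with a Bayesian genotyper. Most nuclei may go uncalled. Those showing no variant will be labelled reference-only, since n molecules miss a balanced mutant allele with probability 0.5^n.

4. For each donor, both mutant fractions will be compared with 2 × VAF × mean(1 − 0.5^n), averaged over genotyped nuclei. Sampling and capture can shift this, but a severalfold excess will prompt higher read and UMI thresholds and a recheck.

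5. We will inspect stromal nuclei, which should lie outside a blood clone. Mutant calls in independently verified negative cells will also prompt tighter thresholds. Otherwise, surprising strict calls will go to DNA genotyping before removal, because presumed negative lineages can be disputed, as microglia are in cortical dysplasia.

6. Only strict calls will establish which populations carry the variant. Sparsely genotyped populations will be reported as unresolved.

7. Within carrier populations, we will compare mutant and reference-only expression using permissive calls, which regain real molecules that Illumina missed. Effect directions must agree with strict calls.

The strict set's error rate is unknown, and it may look cleaner partly because it makes fewer calls. We will therefore confirm key findings by joint DNA and RNA profiling where material allows.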